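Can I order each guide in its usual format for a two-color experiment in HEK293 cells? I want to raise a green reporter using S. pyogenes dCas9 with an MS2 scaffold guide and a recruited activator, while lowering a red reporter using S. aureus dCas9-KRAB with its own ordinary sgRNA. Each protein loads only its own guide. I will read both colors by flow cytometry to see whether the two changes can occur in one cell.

Yes, you can. The case for putting MS2 on both guides comes from E. coli reporter circuits in which they share dCas9. There, inducing a plain sgRNA strongly reduces scaffold-driven activation, even if it targets nothing. Results differ between labs, so anyone with that arrangement should test it.

Your guides load separate, orthogonal Cas proteins, and the interference is reportedly absent in mammalian systems built that way. Run your normal controls with neither guide, each alone and both, which will also show whether activation holds. Order the two designs as planned.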